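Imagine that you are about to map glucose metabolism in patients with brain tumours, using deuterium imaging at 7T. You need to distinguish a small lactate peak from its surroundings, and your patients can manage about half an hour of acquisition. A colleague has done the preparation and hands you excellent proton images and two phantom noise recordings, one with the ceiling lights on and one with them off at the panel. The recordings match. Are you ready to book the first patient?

An RF engineer would notice that the lighting circuit was live during both recordings. A panel can extinguish lamps while leaving their drivers running. Whatever those drivers emit at 46 MHz then appears in both files, and of course the files agree. The proton images, acquired near 300 MHz, cannot settle the matter.

What you are missing is a recording with the lighting breaker off. That is your reference.

Ask facilities to trace and label the breaker. You may find it in the technical room. Get permission to operate it, and make sure you retain oxygen monitoring, ventilation, the intercom and emergency lighting.

Now put the phantom back, close the RF door and listen without transmitting. Hold gain and bandwidth steady while you go through lamps on, panel off and breaker off, several times over to expose drift. Look at the spectrum and standard deviation in every channel, and at the covariance between channels.

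Divide a state's standard deviation by the breaker-off value, and call that R. You keep 1/R of your signal-to-noise ratio, and recovering it takes R² times as long. If R were 1.2, your thirty minutes would become about forty-three.

Unless the panel turns out to be just as quiet, make this your routine. Settle the patient, explain that it will be dark, close the door and turn off the breaker, even with the lamps already out. Check that you can still monitor them. Compare a quick noise scan with a breaker-off reference under similar loading, and pursue any excess through other powered equipment and the door seal. Restore power only after acquisition, before bringing them out. Treat prescans and calibration phantoms identically, since phantom coil weights presume similar noise covariance.

This advice rests on limited experience. If your room shows no repeatable difference, use the panel, and test again whenever the lighting changes.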